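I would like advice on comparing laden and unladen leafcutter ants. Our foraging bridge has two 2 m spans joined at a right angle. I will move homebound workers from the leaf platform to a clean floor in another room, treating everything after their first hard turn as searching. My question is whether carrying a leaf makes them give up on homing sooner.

An ant displaced from a bent route can turn hard and still be on a directed course. Veromessor pergandei does so after trails shaped and sized like your bridge, taking roughly the inner leg's bearing and scattering only after a second turn. If leafcutters do too, your comparison would measure when they change bearing, so check first.

Film for five minutes, making sure to pass the second turn. Break paths at turns over 60° maintained for at least 20 cm. For each load group, measure second-segment headings from the turning points and run a Rayleigh test (Z = nr², with n workers and mean resultant length r). Where they cluster, set the mean's 95% confidence interval against the bearings of the spans, the joint and the release point, and report its width.

Calling a match retracing would also take about 15 nestmates each from a straight bridge and two clearly different bends, tested on that floor, to exclude a fixed-size turn.

For your load question, compare the groups at the point where scatter or a return towards release begins.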